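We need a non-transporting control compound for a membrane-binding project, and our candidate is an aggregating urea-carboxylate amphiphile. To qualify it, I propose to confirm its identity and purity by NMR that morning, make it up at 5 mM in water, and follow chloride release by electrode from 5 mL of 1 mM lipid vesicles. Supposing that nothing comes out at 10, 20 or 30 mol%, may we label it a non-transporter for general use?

A degraded sample would be the usual objection, and your NMR covers that. However, a label for general use extends one preparation's behaviour to every other, which is risky for molecules whose association changes with solvent. They may be quiet from one bottle and active from another.

You would certify this one from water, but related salts that fail that test can release chloride when supplied in DMSO. A colleague could then unknowingly use a transporter as the negative control. Evidence across labs is uneven, and largely aqueous stocks sometimes match DMSO in pH-gradient assays, for no established reason, so only a direct check will tell.

Qualify the candidate from a 5 mM neat DMSO stock. Add 100, 200 and 300 µL undiluted, as far as leakage in matched blanks permits, beside the water series on the same vesicles. Accept it only if both series are negative, and put the tested solvents, stock concentration and doses on the label.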